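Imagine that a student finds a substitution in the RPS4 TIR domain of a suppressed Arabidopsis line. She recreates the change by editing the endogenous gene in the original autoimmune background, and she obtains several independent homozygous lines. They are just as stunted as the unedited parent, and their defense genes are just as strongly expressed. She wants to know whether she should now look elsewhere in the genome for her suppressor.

Yes, she should. You would hesitate if her evidence came from overexpressing the receptor pair in tobacco, where a damaged TIR domain can still support cell death. In that case you would also test the TIR fragment alone. But she changed the native gene and measured the very phenotype used in the screen. No transient assay stands between her and the answer, and no fragment result would overturn it. This substitution is not sufficient to suppress autoimmunity, so she can backcross the original line and map the cause as usual.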